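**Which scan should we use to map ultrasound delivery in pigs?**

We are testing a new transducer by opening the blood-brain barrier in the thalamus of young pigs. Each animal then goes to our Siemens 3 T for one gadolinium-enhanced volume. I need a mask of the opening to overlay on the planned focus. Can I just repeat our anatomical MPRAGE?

**Best answer**

I would draw that mask on T1-weighted 3D variable-flip-angle turbo spin echo. Load the T1-SPACE preset and start near TR 700 ms and TE 6.4 ms.

Weakly enhancing thalamus can disappear amid MPRAGE's gray-white contrast. Changing to FLASH only partly helps, because circulating gadolinium still lights up vessels and pads your mask. With SPACE, moving blood loses signal during the echo train, leaving enhanced tissue conspicuous.

Experience varies between labs, so run gradient echo too in your first pigs, alternating the order. Inspect bright spots in three planes, since slow veins can persist.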